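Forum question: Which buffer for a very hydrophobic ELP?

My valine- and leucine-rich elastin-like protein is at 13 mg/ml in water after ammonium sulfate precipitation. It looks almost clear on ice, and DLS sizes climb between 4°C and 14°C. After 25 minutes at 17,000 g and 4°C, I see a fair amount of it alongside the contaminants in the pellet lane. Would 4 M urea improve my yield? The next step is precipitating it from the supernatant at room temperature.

Best answer: A pellet band like that arises because ELPs aggregate over a range of temperatures, and your centrifuge is at the bottom of yours. Most chains are still dissolved, but some form aggregates you cannot see. Additional minutes probably bring more of them down, especially if the sample warms.

So stay in water and try a 2-minute spin. With 4 M urea, you could get a smaller cold pellet and then collect nothing at room temperature, because the transition can shift past 50°C.

As a rough guide, expect to sacrifice a fifth or a little less with a quick spin, and nearer a third with one as long as yours. That guide comes from just one construct, so calibrate it. Give aliquots 2, 5, 10 and 25 minutes, and take their temperatures afterward. Run pellets and supernatants on a gel, scale the ELP bands for dilution and volume, and calculate loss as pellet ELP over the sum. Keep the quickest setting that removes your contaminants.

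Then let the supernatant stand for 30 minutes at room temperature and spin for 20 minutes at 25°C.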